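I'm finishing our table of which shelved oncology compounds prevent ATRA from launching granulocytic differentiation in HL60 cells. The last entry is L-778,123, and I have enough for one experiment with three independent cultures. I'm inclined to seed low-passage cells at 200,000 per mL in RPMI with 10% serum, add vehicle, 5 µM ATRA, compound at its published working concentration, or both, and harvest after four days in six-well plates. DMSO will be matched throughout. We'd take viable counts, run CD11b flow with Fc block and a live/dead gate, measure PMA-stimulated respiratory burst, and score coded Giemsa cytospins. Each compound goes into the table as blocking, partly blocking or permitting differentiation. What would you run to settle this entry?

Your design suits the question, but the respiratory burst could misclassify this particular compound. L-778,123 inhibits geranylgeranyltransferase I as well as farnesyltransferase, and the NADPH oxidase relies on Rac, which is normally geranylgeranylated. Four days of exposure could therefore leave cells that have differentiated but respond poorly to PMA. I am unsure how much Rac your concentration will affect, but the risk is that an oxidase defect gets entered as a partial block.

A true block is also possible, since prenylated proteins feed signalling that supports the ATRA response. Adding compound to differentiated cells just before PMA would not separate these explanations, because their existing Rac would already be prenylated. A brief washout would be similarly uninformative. The same question needs asking of the other readouts: could the drug disable them in a cell that had begun differentiating? CD11b must travel to the surface, and vesicle traffic involves prenylated GTPases. Nuclear shape depends partly on farnesylated lamins. I cannot tell how far either would suffer, but all three readouts might fail together without the programme being blocked. Transcript induction is a more direct test of its launch.

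Run your four arms in three cultures, and take cells on day three for RT-qPCR of ITGAM, ITGB2 and JAML, checking that the reference genes stay stable. Also wash a portion of both ATRA arms at 24 hours and continue in ATRA alone, allowing three days for protein turnover before flow and burst.

Enter permitting if the transcripts rise well above vehicle and compound alone, much as with ATRA. Enter partly blocking for reproducibly weaker induction, and blocking only if induction fails in viable cells. Recovery after washout would be supporting evidence.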